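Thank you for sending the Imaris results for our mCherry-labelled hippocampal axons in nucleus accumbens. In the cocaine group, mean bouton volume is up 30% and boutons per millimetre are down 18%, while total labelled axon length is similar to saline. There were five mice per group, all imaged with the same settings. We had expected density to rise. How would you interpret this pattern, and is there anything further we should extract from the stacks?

My working interpretation is fewer, larger boutons on a similar amount of axon. Together, the changes leave bouton volume per millimetre only about 7% higher, which would fit redistribution of presynaptic material. It need not mean weaker input, since cocaine can strengthen this pathway without adding boutons.

First, though, exclude merging during segmentation. Brighter mCherry can enlarge Imaris surfaces and fuse neighbours even at identical settings. Compare shaft intensity between groups, rerun with thresholds normalised to the local shaft and touching objects split, and hand-count about ten segments per mouse blind. If both differences survive, they are probably real.

From the stacks, I would extract volume distributions, interbouton spacing and sphericity. Merging produces elongated or double-peaked objects, selective loss of small boutons raises the mean without adding large ones per millimetre, and true growth extends the upper tail. Separate shell from core, check injection placement, and report confidence intervals using the mouse as the unit, since 18% could be within the variation among five animals.

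Swellings in an mCherry fill are only putative synapses: some may hold just mitochondria, and synapses can also lie between them. How much this matters varies between preparations, so stain spare sections from both groups for VGLUT1 and Homer1, scoring swellings and shafts. Larger boutons may contact several spines, allowing synapse number to hold steady as bouton density falls. To claim a change in strength, you would need optogenetically evoked recordings.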